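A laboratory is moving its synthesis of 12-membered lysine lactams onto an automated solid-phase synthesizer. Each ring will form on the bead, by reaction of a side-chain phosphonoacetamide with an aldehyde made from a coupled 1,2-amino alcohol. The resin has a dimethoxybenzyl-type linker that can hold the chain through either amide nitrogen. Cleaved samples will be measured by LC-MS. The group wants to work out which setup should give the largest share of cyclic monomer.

Each bound aldehyde can react with its own phosphonate, react with a neighboring chain, or remain unreacted. These fates produce the monomer, dimer and open-chain signals.

Monomer requires both a folded chain and an accessible aldehyde. The linker acts as a bulky N-substituent, so either attachment might assist folding. However, the central amide nitrogen adjoins the aldehyde's α-carbon, where bulk probably blocks attack and can cancel the benefit entirely. It follows that the linker belongs on the lysine ε-nitrogen.

That choice fixes the order. Attach Nα-Cbz-lysine through its ε-amine by reductive amination, then phosphonoacetylate, couple the amino alcohol and oxidize. Close with Zn(OTf)₂, TMEDA and triethylamine in THF.

Neighboring chains still compete, so favor a loading near 0.25 mmol/g and allow for a third to a half of the product mixture being dimer. If that is unacceptable, use an ε-dimethoxybenzyl group in solution at about 5 mM.

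The crowding argument is inferred from limited solution chemistry, and the loading benefit is uncertain. Check both with small test cleavages.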